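# Profiling microbes from human-captured ancient DNA

When you profile microbes from the off-target reads of a host-enriched library, the apparent 16S count can mislead you. In ancient dental calculus, the whole human genome capture workflow roughly halves the fraction of apparent 16S reads assigned to operational taxonomic units (OTUs). In dentin, the fraction falls to about a quarter of its shotgun value or less. Yet the proportion of reads aligning to a 16S database does not fall, and captured calculus stays below 1% human. The library therefore looks fine, but applying a shotgun assignment rate to its 16S count overestimates the usable reads.

## Why it happens

The cause is unknown. The drop belongs to the whole workflow, which includes bait hybridization, 10–12 extra PCR cycles and separate pooling. One possible explanation is that permissive alignment counts enriched human ribosomal sequences as 16S, and stricter OTU picking then rejects them. Alternatively, the extra PCR or a batch effect could produce the unassignable reads.

## What to do

A lower assignment rate could mean lost usable reads, added unassignable reads or both, so check before buying more sequencing.

1. Sequence a few libraries before and after capture, subsample them to equal read counts, and process them identically.
2. Count unique apparent 16S reads and unique assigned reads per million reads sequenced, keeping duplicates in that denominator.
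3. If the assignment rate falls but assigned reads per million hold, unassignable reads are inflating the 16S count and you need no extra depth.
4. If assigned reads per million fall, the loss is real. Try deeper sequencing first, scaled to the measured loss, and confirm that it adds unique assigned reads.
5. Choose the rarefaction depth from assigned counts, and compare paired profiles at equal depth.

## How far it reaches

The drop occurs in well-preserved samples after one MYbaits round, with local Bowtie2 alignment to SILVA and QIIME closed-reference picking at 97% against Greengenes. It also appears with MetaBIT. Don't assume that it carries over to other capture protocols.

## When the usual approach is right

At equal assigned depth, captured and shotgun calculus give similar overall phylum proportions, so use those to describe broad community structure. Check first for finer ranks or dentin profiles. Ordinary shotgun yields still apply to an uncaptured aliquot, even if another aliquot is captured.

If you can spare an aliquot, profile microbes with the unchanged shotgun workflow. If you must use captured libraries, budget from their unique assigned reads per million sequenced.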